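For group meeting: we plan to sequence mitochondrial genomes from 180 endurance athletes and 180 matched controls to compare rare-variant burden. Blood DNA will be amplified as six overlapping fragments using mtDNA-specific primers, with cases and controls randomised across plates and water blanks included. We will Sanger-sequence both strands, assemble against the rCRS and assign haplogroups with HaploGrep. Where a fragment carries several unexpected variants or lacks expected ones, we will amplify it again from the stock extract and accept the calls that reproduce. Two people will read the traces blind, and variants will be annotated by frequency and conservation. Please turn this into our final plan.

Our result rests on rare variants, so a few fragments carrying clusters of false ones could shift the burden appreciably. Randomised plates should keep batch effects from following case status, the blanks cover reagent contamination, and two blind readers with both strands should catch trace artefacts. Returning to the stock should remove polymerase errors and tube swaps, though only in the fragments we actually repeat. What would a successful repeat prove, then? It would tie that fragment to the extract while leaving the origin of the other five untested. Since mtDNA is inherited as one unit, a confirmed fragment from a different lineage should make us more suspicious of the rest. A misplaced set of tubes could have supplied most of the genome, including its haplogroup, and we would credit another person's rare variants to this participant.

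We will keep the design and test both sides of each disagreement. The flagged fragment and at least one majority fragment will be freshly amplified from the original extract and read at lineage-distinguishing positions. A changed majority means resequencing all six fragments, whereas a changed odd fragment with a confirmed majority is simply replaced. If two lineages persist, we will hold that genome out of the burden count while checking for contamination or nuclear copies.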